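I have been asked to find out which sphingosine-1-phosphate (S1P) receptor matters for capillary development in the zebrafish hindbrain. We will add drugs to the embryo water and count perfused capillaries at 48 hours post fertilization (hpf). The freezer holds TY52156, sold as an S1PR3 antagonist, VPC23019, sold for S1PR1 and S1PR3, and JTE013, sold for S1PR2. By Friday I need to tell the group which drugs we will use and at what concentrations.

Those labels describe mammalian receptors, and following them could make me name the wrong gene. In zebrafish embryos, I should expect 100 µM TY52156 to act selectively on S1pr1. VPC23019 at 50 µM appears to block S1pr1, S1pr2, S1pr3a and S1pr5a, while 50 µM JTE013 is unlikely to rescue even S1pr2 overexpression. Mammalian binding constants would suggest about 1 µM, which is 50 to 100 times below these concentrations. Lower doses might work, but I cannot assume they would restore the advertised selectivity.

These assignments rest on limited rescue evidence without binding measurements, so my first job is to check them in our fish.

1. I will list the receptors in the tissue. Brain capillaries express s1pr1 and s1pr5a, with very little s1pr2 and s1pr3b.
2. I will inject each zebrafish receptor's mRNA separately at the one-cell stage, starting with 150–300 pg for s1pr1, 20 pg for s1pr2 and 300 pg for s1pr3a or s1pr5a. I will adjust until each gives a reproducible defect.
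3. I will give every group each antagonist or vehicle from 5.5 to 24 hpf. Including the supposedly spared receptors matters most, since that is where a misleading label will show.
4. I will compare the fractions of affected embryos and keep a drug and dose that rescue only my intended receptor's phenotype. That tells me nothing about untested receptors.
5. I will confirm the eventual vessel result by transient CRISPR knockout.

I also need a positive control, because capillaries can look normal under an active antagonist. Inhibiting Wnt with 20 µM IWR-1 from 29 to 48 hpf should leave only about a quarter perfused, and either TY52156 or VPC23019 should rescue lumen formation. I will stop there, since VPC23019 from 48 to 72 hpf causes brain bleeding.

On Friday I will propose TY52156 for S1pr1 and VPC23019 for broad blockade, pending these checks.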